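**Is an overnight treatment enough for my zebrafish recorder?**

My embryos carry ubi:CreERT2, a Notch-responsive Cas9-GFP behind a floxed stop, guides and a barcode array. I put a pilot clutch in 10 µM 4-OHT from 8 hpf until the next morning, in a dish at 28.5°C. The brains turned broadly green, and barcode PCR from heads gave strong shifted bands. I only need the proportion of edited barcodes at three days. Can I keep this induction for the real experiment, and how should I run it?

Yes, keep it. Induction becomes a particular problem when CreERT2 comes from a heat-shock promoter. Each shock then probably supplies the enzyme only briefly, so one or a few shocks leave most cells locked. The remedy in those lines is an early shock followed by 16 short thermocycler pulses in continuous 4-OHT.

Your driver is ubi, which makes CreERT2 continuously. The enzyme is already available throughout the drug exposure, so heat pulses would add handling and stress with no promoter to induce. An ordinary bath is the right choice.

1. Collect and stage the embryos, and divide each clutch between drug and vehicle dishes at similar densities.
2. At 8 hpf, add freshly diluted 10 µM 4-OHT in embryo medium. Give controls the same concentration of solvent.
3. Incubate overnight at 28.5°C in the dark, using the same exposure time for every clutch.
4. Rinse several times in clean medium. Record how many embryos show GFP, and raise those from the treated dishes alongside the controls.
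5. At three days, extract DNA from individual heads, confirm that the controls carry the transgenes, and amplify the barcode.
6. Check for shifted bands on a gel. Vehicle controls should be essentially unedited, and any editing there points to leakiness.
7. Clean up the products in a way that retains short amplicons, since deletions can span several targets, and sequence them.
8. For each fish, divide edited barcodes by all mappable barcodes. Report the unmappable share as well.

To show that the edits depend on Notch, treat another group with a pathway inhibitor throughout induction and recording, because a short early block may have no visible effect. Remember also that washing out 4-OHT does not restore the stop cassette. Follow GFP to estimate how long Cas9 remains available.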